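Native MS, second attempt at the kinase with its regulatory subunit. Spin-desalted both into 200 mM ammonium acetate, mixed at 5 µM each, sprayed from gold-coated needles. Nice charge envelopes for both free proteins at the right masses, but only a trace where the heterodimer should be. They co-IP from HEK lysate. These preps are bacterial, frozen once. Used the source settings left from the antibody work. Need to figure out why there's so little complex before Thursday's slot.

My first suspect is the antibody source settings, which are often harsh enough to break up a noncovalent heterodimer. Next is that the bacterial proteins really bind weakly, because they lack a phosphorylation or a partner present in HEK lysate. The third is that 5 µM is too low or the ammonium acetate weakens binding. At a Kd of 100 µM, I'd expect only about 5% bound. One freeze is low on my list.

Before Thursday, I'll test binding in solution with a pull-down or analytical SEC at 20 to 50 µM, in both storage buffer and 200 mM ammonium acetate. Binding in both points to the instrument, and binding only in storage buffer points to the exchange or a lost cofactor. No binding could still mean a weak complex, so I'd follow with ITC or MST. I'll also recheck concentrations after desalting, since spin columns lose protein.

The existing spectra may help too. Free proteins with the same charge states as when sprayed alone suggest they were already separate in solution or parted very early, whereas an extra, highly charged monomer population suggests gas-phase dissociation.

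On the day, I'll start with in-source activation and collision energy near minimum, a cool source and the lowest stable spray voltage, around 0.8 to 1.2 kV. I'll tune on a known complex such as alcohol dehydrogenase, then raise activation in 10 V steps, accepting broad peaks at first. After that I'll hold the kinase at 5 µM and titrate the subunit to 20 µM, in 100 and 200 mM ammonium acetate. An unrelated protein at matching concentration will control for nonspecific pairing in the droplets.

If solution binding is absent, the correct masses suggest missing phosphorylation is worth pursuing. I'll repeat the co-IP with and without lambda phosphatase, and if that matters, phosphorylate in vitro or co-express in HEK or insect cells. For a real but fragile complex, my fallback is BS3 crosslinking in HEPES before desalting.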